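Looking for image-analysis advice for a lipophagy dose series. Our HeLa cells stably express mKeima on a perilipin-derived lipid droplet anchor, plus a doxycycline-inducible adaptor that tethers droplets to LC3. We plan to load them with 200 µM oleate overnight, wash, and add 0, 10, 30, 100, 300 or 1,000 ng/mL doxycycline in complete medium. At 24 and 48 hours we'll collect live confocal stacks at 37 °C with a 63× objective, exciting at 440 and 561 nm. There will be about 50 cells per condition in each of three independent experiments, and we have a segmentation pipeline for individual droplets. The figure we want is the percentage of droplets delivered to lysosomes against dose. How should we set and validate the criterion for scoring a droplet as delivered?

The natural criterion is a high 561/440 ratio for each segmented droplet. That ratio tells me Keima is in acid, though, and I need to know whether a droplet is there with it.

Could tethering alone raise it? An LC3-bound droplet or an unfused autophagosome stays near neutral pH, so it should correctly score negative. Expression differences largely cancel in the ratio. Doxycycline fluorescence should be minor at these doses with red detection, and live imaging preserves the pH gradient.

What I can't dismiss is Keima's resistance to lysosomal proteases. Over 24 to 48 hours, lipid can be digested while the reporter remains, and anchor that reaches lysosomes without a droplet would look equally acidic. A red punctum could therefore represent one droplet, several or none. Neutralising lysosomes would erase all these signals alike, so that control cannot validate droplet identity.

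A separate lipid stain can, although digested droplets will drop out of the count. That secures the positives, but I also need evidence that the negatives are really outside lysosomes. Colour cannot verify its own misses, and LysoTracker depends on the same acidity. I need a marker of location.

I would have had no particular reason to expect many misses. It took experiments, so far limited, to suggest that heavy, tether-driven lipid delivery can leave lysosomes less acidic and prompt them to release cargo. The resulting undercount has no established size, but it could flatten the curve just where induction is strongest.

I would add tagged LAMP1 and a neutral lipid stain in separable channels, and define delivery as a lipid core enclosed by LAMP1 through the stack, judged blind to its Keima ratio. I would then set a Keima cutoff at the 99th percentile of neutralised droplets and measure how often enclosed and free droplets exceed it, at all six doses and both times. If enclosed droplets increasingly fall below it, Keima is missing deliveries. The figure should use enclosure percentages, summarised across the three experiments. Surface LAMP1 staining on unpermeabilised cells would flag exocytosis, which, like digestion, makes these snapshots understate cumulative delivery.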